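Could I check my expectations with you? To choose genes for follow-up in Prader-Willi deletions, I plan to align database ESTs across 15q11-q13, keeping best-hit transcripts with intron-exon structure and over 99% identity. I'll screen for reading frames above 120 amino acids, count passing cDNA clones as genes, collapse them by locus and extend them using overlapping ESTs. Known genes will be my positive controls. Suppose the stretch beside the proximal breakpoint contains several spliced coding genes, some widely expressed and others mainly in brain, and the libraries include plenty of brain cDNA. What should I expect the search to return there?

My first question is whether enough ESTs survive the filters. Single-pass reads carry roughly 1–2% error, less in well-trimmed sequence, so the 99% cutoff could discard half or more. A 120-residue frame needs over 360 intact coding bases from a read of roughly 400–700, and many 3′ reads contain only unspliced untranslated sequence. As a rough estimate, 5–20% of a gene's ESTs might pass everything. Against that, a moderately expressed gene usually has tens to hundreds of ESTs, and I need only one to seed a locus. With 50 reads and a 10% pass rate, I expect five seeds and under a 1% chance of none. Losses become serious at around ten reads or fewer, but plentiful brain cDNA should keep most brain-enriched genes above that.

Next I wonder about the duplications at the breakpoints, which include transcribed HERC2-related and golgin-like copies. A copy that is 2% divergent differs at about ten positions in a 500-base read, so best-hit placement should resolve it. Copies above roughly 99.5% identity differ at only a couple, comparable to read error, and could give ambiguous or pseudogene candidates. That affects loci within the repeats, but it would hide the neighbouring genes only if they were duplicated too, and the interval between BP1 and BP2 has a core of unique sequence.

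Could clone counting inflate the total? An abundant transcript may supply dozens of clones, but collapsing by locus removes that redundancy. A long gene might initially appear as two clusters, which extension should usually join.

So I expect the search to return most or all of those genes as distinct spliced coding loci, both the widely expressed and the mainly brain ones, along with your positive controls. Some models will have incomplete ends, and I would check any hit inside the breakpoint repeats for paralogy before choosing it for follow-up.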